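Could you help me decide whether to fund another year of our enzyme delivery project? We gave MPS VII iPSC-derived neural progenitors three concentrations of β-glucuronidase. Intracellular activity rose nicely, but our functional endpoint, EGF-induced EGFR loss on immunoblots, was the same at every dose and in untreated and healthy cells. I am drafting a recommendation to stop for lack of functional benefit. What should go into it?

Postpone that recommendation. Your untreated cells already match healthy ones, so this endpoint had nothing to rescue. MPS VII neurons can process EGFR properly yet have an enzyme-correctable failure to degrade CAR, a receptor internalized through lipid rafts. Progenitors can handle both normally.

First, make neurons and assay both receptors. Give parallel wells EGF or, for CAR, recombinant canine adenovirus type 2 fiber knob. Start with 200 ng/mL for 15 minutes at 4°C, then move to ligand-free medium at 37°C. Sample CAR at 0, 0.5 and 2 hours, extending the chase if healthy neurons have not lost around half.

Next, calculate the percentage of baseline receptor/actin remaining. Establish whether untreated patient neurons retain more of either receptor than healthy neurons do.

Finally, repeat your dose series on any receptor that shows a gap. Closing it supports continuing, while a gap that survives restored enzyme activity counts against benefit on that endpoint. If neither receptor differs, you need another endpoint. The CAR pattern has little independent support, so confirm it across your own differentiations before committing money.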